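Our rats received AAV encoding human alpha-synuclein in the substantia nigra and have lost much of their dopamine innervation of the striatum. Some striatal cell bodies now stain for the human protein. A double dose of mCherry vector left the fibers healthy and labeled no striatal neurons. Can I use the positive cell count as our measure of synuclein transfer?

Not yet. Dying dopamine terminals may release AAV that makes striatal neurons produce synuclein themselves, and this is a leading explanation for your count. Doubling mCherry in healthy fibers never tests that route, so it lends protein transfer no support.

Co-inject mCherry vector with the damaging synuclein dose, and compare with mCherry alone at equal total particles, using the same capsid, promoter and interval. Red striatal neurons appearing only with degeneration indicate nonspecific spread. Because vector release rests on indirect evidence, also probe those neurons for transgene RNA.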